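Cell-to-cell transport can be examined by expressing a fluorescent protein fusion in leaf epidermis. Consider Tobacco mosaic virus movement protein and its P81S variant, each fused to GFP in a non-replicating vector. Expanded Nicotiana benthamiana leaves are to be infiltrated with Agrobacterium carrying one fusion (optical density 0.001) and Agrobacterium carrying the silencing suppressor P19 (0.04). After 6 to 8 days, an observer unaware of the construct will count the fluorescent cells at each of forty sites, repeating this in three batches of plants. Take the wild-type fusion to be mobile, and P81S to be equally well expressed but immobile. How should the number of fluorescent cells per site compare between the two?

Your count depends on each site beginning with one transformed cell. Because the vector does not replicate, fluorescence in its neighbours should then reflect movement from that cell.

The main alternative is that Agrobacterium transformed the neighbours independently. At an optical density of 0.001, though, transformed cells are generally well scattered. Chance should give occasional pairs and rare triplets, whereas mimicking movement would require adjacent transformation at most sites. Both constructs use the same density, so this background should be shared, and P81S measures it directly. The denser P19 culture carries no GFP and cannot add fluorescent transformants.

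I also considered whether unequal visibility might fail to cancel. A mobile fusion is diluted as it spreads, while an immobile one stays concentrated, so equal expression does not guarantee equal detection of every cell. This would undercount the outer cells at wild-type sites, but to erase the difference it would have to hide even the immediate neighbours. That is unlikely, since wild-type movement protein concentrates in bright puncta at plasmodesmata and P19 helps sustain expression over the 6 to 8 days. Count a neighbour when it shows signal beyond the wall it shares with the source cell.

You should therefore see more fluorescent cells per site with wild type. Many sites should have a bright central cell with dimmer, punctate neighbours, roughly a few to ten cells in all, although some will remain single. P81S sites should be almost all single cells, with occasional pairs and a mean close to one.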